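A sharp band just above the predicted mass can dominate the blot of a protein that crosses the membrane many times. It looks like a sugar-modified form, yet it may be an aggregate made by warming the sample in the detergent SDS.

Lipid analysts meet a similar difficulty when they add dimethyl disulfide across a double bond to locate it. If an acetate lies beside the bond, the reagent mostly replaces the acetate, and one compound becomes two isomers. In both cases, a treatment chosen for one job also does another, and the intended form is depleted.

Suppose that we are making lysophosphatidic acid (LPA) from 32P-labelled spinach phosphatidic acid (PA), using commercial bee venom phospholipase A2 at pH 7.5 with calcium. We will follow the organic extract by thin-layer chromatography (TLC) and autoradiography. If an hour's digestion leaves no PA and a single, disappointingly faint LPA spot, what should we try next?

The product spends that hour with a catalyst assumed to have one activity. Any second activity can consume it, much as warm detergent consumes the protein monomer. Unlike the aggregate or the isomers, however, the new form here need not give a signal. Commercial bee venom enzyme can generate monoglyceride, probably because a contaminating phosphatase attacks LPA. The label would then enter the water, leaving an invisible lipid in the extract. With spinach PA this remains a suspicion, but adding enzyme could deepen the loss.

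A lone spot proves neither full yield nor purity, so next run a time course with a no-enzyme control. Count the input and both phases, re-extracting the water with butanol to distinguish stray LPA from free phosphate. If phosphate held 22% of input counts in the digest and 2% in the control, the dephosphorylated fraction would be 0.20. Confirm monoglyceride against a standard on a primuline-stained plate run in hexane/diethyl ether/acetic acid, 60:40:1. If it accumulates, shorten the digestion or use less enzyme.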